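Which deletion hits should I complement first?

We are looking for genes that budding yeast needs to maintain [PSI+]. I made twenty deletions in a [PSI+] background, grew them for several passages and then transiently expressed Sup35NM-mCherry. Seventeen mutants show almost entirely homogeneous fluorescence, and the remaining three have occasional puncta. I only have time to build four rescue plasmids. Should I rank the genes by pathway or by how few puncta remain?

Neither ranking is useful yet, because you may have no hits. Your undeleted parent would probably look homogeneous too. Sup35NM-mCherry often fails to display established [PSI+], most likely because clipped, freely diffusing fluorescent products drown out the aggregates.

Repeat the screen with a GFP or TagRFP-T fusion. Replacing the tag is the fix, whereas adding MG132 or deleting PEP4 or PRB1 should not be expected to recover puncta. Run the verified [PSI+] parent and a [psi-][pin-] strain with the new plasmid in every batch. Add 50 µM copper sulfate and wait only until the parent is clearly punctate. Discard negative calls from any batch in which it is not. Measure how often cells have puncta relative to those two strains, logging rings and rods separately as possible new aggregation.

For mutants that remain diffuse, confirm the loss of SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, and choose your four from those. Restoring a gene will not bring back a lost prion, so reintroduce [PSI+] into each complemented strain and test whether it is now maintained.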